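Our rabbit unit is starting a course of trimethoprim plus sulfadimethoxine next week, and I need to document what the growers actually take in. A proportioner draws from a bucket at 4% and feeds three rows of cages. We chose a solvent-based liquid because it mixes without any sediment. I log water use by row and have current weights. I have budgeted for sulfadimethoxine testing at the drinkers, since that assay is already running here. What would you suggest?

Budget for trimethoprim testing too. In a 25-fold stock it may come out of solution despite the solvent, before you see sediment. A good sulfadimethoxine result can then hide a trimethoprim shortfall of tenfold or more. Few systems have been checked, so test yours.

Collect drinker water from every row just before refilling the bucket, then around 1, 4, 8 and 12 hours later. Measure both compounds. Each daily dose is that compound's mg/L times litres drunk per kilogram, totalled across intervals. Without its own assay, record trimethoprim as "not determined".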